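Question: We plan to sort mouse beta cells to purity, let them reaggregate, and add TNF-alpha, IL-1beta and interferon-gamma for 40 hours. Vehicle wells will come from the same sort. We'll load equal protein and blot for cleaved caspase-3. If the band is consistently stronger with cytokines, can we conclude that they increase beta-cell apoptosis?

Best answer: Most people would worry about sorting stress, but your vehicle wells share it.

The subtler issue is reading a prolonged treatment's damage as something specific. A protein fragment used to block nerve regrowth, for instance, also kills neurons over days, exaggerating the block. For a comparable mistake in your blot, other cell types would have to be present and dying. Your sort removes them.

In intact mouse islets, these cytokines kill beta and non-beta cells alike, as does streptozotocin at 1.5 mM for 16 hours, although 1 mM is selective. There, you would have to measure which cells die. Your lysate contains only beta cells, so run the blot as planned and report increased beta-cell apoptosis in the aggregates.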